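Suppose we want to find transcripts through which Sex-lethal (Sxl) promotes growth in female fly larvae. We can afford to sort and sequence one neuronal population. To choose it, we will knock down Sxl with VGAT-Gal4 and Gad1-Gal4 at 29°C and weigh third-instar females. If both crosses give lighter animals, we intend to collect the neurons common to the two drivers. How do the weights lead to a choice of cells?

A knockdown's weight reflects every cell in which its driver acts. In third instars, the characterised VGAT-Gal4 includes the insulin-producing cells (IPCs), whereas Gad1-Gal4 omits them. Each is only partly GABA-positive.

Assume for illustration that mass losses add. Let S be the loss through shared cells, I through IPCs, and V and G through each driver's remaining cells:

VGAT loss = S + I + V

Gad1 loss = S + G

Equal losses imply only that I + V = G. Thus S could be zero, and you could sequence irrelevant neurons. Sxl does promote female growth in IPCs, making I a probable part of the VGAT loss.

To isolate that term, knock down with Ilp2-Gal4, even if insulin signalling appears normal. That driver weakly labels some nerve cord neurons, so repeat with IPCs protected by Ilp2-lexA::VP16 and lexAOP-Gal80. Try the same protection with VGAT-Gal4. Verify it by Sxl staining, and weigh each sex against no-RNAi and no-LexA controls. Rescue implicates IPCs for the driver tested.

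Choose your population after these crosses, and sort IPCs if protecting them restores mass.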